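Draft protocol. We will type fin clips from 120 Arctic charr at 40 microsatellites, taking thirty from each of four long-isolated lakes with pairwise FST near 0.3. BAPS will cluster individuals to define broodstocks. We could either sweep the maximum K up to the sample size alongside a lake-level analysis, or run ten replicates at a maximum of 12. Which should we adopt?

Comments. Replicates under a single ceiling share a starting constraint, and such repeats can agree while all being wrong. In BAPS, a low ceiling makes the opening partition coarse, which can bury small, subtly different groups among a thousand or more individuals.

These charr offer no such hiding place. The sample is small, each lake supplies a quarter of it, and the lakes are sharply differentiated. An ordinary ceiling suits these conditions, so take the second option.

1. Set the maximum K to 12.
2. Run the ten individual-level replicates.
3. Define broodstocks from the partition with the highest log marginal likelihood.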